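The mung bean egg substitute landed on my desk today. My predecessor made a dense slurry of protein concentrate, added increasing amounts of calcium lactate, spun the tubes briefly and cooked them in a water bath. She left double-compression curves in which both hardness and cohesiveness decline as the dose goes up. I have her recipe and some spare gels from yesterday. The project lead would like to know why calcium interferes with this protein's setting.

I don't yet know that it does interfere. Those curves describe whole specimens, including any holes. If calcium lightly gelled the raw slurry, air could have survived the spin and merged into cavities in the bath. Pressure setting would shrink such bubbles, but all of these were cooked.

My first job is to halve a gel from each dose and photograph the faces. Next I'll run a strain sweep with a rough plate and compare storage moduli in the linear range at 1 rad/s, since small deformations are generally less sensitive to cavities than crushing is. A steady modulus alongside growing holes would make me suspect air. A falling modulus in solid gels would support the lead's view.

I'll also remake the slurries. A loss modulus below the storage modulus would warn me that they can hold bubbles.

I am borrowing this explanation from other pulses, where it rests on appearance and coarse aggregation hasn't been excluded. If I see cavities, I'll try degassing before folding in the calcium and check whether they diminish and hardness returns.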